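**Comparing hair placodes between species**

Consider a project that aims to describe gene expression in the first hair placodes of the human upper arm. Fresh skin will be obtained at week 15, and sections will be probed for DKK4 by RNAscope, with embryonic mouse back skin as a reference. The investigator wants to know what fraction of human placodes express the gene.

The investigator should prepare for a fraction near zero. Although mouse placodes stain abundantly, DKK4 is essentially undetectable in situ in uncultured human week 14 torso and week 16 fingerprint ridges. Arm skin should be expected to behave similarly, and checked directly. Human placodes express other WNT targets, and the skin yields a DKK4 product by RT-PCR, but neither predicts staining.

A meaningful zero requires visible placodes and a working probe. For the first, co-stain promptly fixed skin for EDAR and DKK4, with a negative control probe, and use EDAR-positive placodes as the denominator. For the second, the mouse slide is insufficient because it uses a different probe. Stimulate spare pieces of the human specimen instead. Conditions effective in week 12 scalp are about 20 hours on filters at 37°C in DMEM containing 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. Run a vehicle control too.

Calculate the fraction from uncultured tissue alone. When it is zero and stimulated pieces stain, record DKK4 as below in situ detection in week 15 arm skin.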